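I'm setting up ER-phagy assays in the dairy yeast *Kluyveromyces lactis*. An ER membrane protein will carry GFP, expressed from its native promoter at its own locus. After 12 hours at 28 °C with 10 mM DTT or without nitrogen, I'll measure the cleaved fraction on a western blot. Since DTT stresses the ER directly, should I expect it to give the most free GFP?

Many people would first ask about overexpression artefacts, but native expression answers that. I'd look instead at the gap between the event and the evidence, which the cell's own machinery has to bridge. If a treatment disables that machinery, the event goes unrecorded. In macrophages, the calcium chelator BAPTA-AM keeps the damage marker galectin-8 from reaching ruptured membranes, so they are scored as healthy.

For you, the event is ER arriving in the vacuole, and the bridge is proteolysis. DTT blocks vacuolar proteases in *Saccharomyces* at 8 mM. If your species behaves similarly, which is only a suspicion, DTT could give less free GFP even while delivering more ER.

So don't rank these treatments on cleavage alone. Image matched samples with a vacuole lumen marker and compare the vacuolar fraction of GFP fluorescence, correcting for background and untreated values. This rough measure is pH-sensitive, so back it with electron microscopy. Score ER inside vacuoles, since DTT may bypass autophagosomes as it does in *Saccharomyces*. Plentiful delivery with little cleavage would show that the blot is underestimating DTT.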